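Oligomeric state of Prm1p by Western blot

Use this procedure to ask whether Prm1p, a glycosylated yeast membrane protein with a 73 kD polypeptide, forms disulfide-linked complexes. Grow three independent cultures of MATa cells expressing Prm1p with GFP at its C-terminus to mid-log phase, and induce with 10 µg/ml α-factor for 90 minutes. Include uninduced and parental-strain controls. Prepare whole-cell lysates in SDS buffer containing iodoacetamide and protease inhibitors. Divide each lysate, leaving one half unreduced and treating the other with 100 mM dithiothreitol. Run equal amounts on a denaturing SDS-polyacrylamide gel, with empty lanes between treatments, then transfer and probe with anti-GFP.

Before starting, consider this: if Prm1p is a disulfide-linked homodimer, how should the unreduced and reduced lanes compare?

GFP can dimerise weakly, but that contact is noncovalent and does not survive SDS. To mislead here, the tag would have to promote a disulfide. That is unlikely because it faces the reducing cytosol, and iodoacetamide caps free thiols during lysis.

Expect the reduced lane to show monomer somewhat above 100 kD, comprising 73 kD of Prm1p, 27 kD of GFP and the glycans, which may broaden the band. In the unreduced lane, most signal should run at roughly twice that mass, above 200 kD, perhaps with some residual monomer. Both bands should be absent from uninduced and parental controls. Collapse of the upper band with dithiothreitol indicates disulfide linkage.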